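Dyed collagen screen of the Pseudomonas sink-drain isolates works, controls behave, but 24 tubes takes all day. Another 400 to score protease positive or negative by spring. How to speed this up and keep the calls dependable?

I'd screen on skim milk agar and save the collagen tubes for doubtful isolates.

1. Grow overnight cultures in 96-well plates and freeze glycerol copies.
2. Spot 2 µL onto LB agar with 1.5% skim milk (sterilised separately), 12 spots per plate, including positive and negative controls. Duplicate from independent cultures.
3. Incubate at your usual temperature and photograph at 24 and 48 hours.
4. Retest faint halos, poor growers, disagreements and 10% of negatives with collagen.

Run 24 already scored isolates first, including weak producers, to set a halo cutoff, since casein and collagen can disagree. Then 100 a week is comfortable.

If agreement is poor, scale your collagen assay into deep-well plates, dispensing stirred substrate with wide-bore tips. Shake, spin and transfer the supernatants for plate reading.

If the score is meant to flag P. aeruginosa lasR mutants, stay with milk and retest with elastin Congo red instead, since they can look normal on dyed hide collagen even when controls behave.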